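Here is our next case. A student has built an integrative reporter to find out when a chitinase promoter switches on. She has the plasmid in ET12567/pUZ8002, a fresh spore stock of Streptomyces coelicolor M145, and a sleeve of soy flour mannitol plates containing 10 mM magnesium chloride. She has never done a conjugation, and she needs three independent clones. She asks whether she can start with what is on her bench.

Yes, she can. When would we want casein starch plates and a methylating donor alongside these? We would want them for an isolate with no established protocol, where the standard agar might give no exconjugants whatever. But look at her recipient. M145 is a laboratory workhorse that conjugates routinely on exactly these plates. It also restricts methylated DNA, so she already has the right donor. She should heat-shock the spores, mix them with washed donor cells, incubate overnight at 30 °C, and overlay as usual. Then she picks her clones and confirms integration.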